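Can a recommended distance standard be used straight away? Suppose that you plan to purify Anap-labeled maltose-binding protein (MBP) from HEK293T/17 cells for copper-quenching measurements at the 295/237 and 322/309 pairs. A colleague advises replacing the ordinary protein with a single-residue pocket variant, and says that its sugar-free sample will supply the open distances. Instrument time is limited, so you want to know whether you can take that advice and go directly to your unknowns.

If the variant is W340A, you can rely on the choice of construct. You should still record its maltose response before labeling your own sample open, which takes only one more condition.

The advice exists because Anap-labeled MBP with the native pocket can come out of these cells reading closed, with no reaction to added sugar. Long washes and ion exchange can leave it that way. Something from the cells, perhaps glycogen, probably remains bound, but the labeled protein might instead prefer to close while empty. The mutant's behavior is better established than either explanation: it switches reproducibly, and you need not identify a ligand to use it.

1. Prepare W340A versions of both pairs, along with corresponding constructs that lack the acceptor site.
2. Divide each preparation between sugar-free buffer and 10 mM maltose. With an apparent affinity near 0.3 mM, occupancy is about 97% at 10 mM but only about 77% at 1 mM.
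3. Read Anap fluorescence before and after adding the acceptor, and calculate the fraction remaining, f.
4. Calculate E = 1 − f(with site)/f(without site), then convert it using r = R₀(1/E − 1)^(1/6), with the Förster radius R₀ for your acceptor.
5. Confirm that maltose strengthens quenching at 295/237 and weakens it at 322/309. The crystal structures predict a shortening of about 8 Å and a lengthening of about 4 Å, respectively, and FRET tends to give somewhat smaller changes.
6. Compare each distance with its crystal value. The purified mutant typically agrees within about 2 Å in both states.

If you already have native-pocket protein that passes step 5, there is no need to replace it. Otherwise, build W340A, observe the shift, and adopt zero maltose as open and 10 mM as closed.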